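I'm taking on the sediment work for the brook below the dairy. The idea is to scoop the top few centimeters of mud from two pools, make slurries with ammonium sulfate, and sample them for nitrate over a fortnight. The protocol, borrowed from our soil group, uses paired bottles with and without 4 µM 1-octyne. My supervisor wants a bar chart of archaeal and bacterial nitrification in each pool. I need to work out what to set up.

This is shallow stream mud fed ammonium for two weeks, and the dose comes from a soil protocol. Octyne has a good record in soils, but in slurries like mine the ammonia-oxidizing bacteria multiply right through it, and plenty of nitrate forms. Adding it afresh doesn't cure that. Sorption might be involved, though nobody knows the reason. If I follow the protocol as it stands, my archaeal bars will be too tall.

What I need most, then, is DNA. I'll pellet slurry at setup and at harvest and measure amoA by qPCR, with separate assays for bacteria and archaea. The comparison that matters is bacterial increase in octyne bottles against bacterial increase in uninhibited ones. I mustn't be swayed by rising archaeal numbers, since those go up even with nitrification shut off.

Each pool needs four sets of bottles. Three get ammonium, of which one has no inhibitor, one has 4 µM octyne and one has 6 µM acetylene. The fourth gets no ammonium. In triplicate, that makes 24 bottles. Flat nitrate under acetylene will show that heterotrophs aren't the source.

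I'll assay nitrite as well and fit rates to nitrate plus nitrite, since ammonium loss reads too low in these slurries. Dividing the octyne rate by the uninhibited rate then gives me the most that archaea could be contributing.

The chart depends on the bacterial counts. If they rise only without octyne, I can draw the two bars as requested, with a footnote that comammox isn't distinguished. If they rise in neither set, I'll keep incubating. If they rise under octyne along with nitrate, as I anticipate, I'll try several doses next to see whether a higher one helps, and my supervisor will get bars marked "total nitrification" and "octyne-resistant nitrification".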